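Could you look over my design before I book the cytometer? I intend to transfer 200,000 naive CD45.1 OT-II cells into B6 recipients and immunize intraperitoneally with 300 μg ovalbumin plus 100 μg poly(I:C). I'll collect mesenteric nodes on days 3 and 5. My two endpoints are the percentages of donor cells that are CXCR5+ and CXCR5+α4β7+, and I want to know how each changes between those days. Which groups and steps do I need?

Your single transfer size is suitable, and you need one cohort for each harvest day.

Transfer size matters in this system when the endpoint is the overall α4β7+ donor fraction in mesenteric nodes on day 3. That fraction is higher after 50,000–200,000 cells than after 5,000, and measuring it calls for a 5,000-cell group harvested alongside. Your endpoints are the CXCR5+ and CXCR5+α4β7+ frequencies, and neither shows detectable dependence on dose in nodes on day 3 or day 5. A low-dose arm would use more mice and yield fewer donor cells without helping to answer your question.

1. Isolate naive OT-II CD4 cells, check their purity and viability, and transfer 200,000 intravenously into each recipient.
2. Randomly assign the mice to the two harvest days, spreading cages across both cohorts.
3. Immunize every mouse with your planned ovalbumin and poly(I:C) doses, keeping the interval after transfer constant.
4. Collect mesenteric nodes on the assigned day and prepare the suspensions in the same way each time.
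5. Stain for viability, CD4, CD45.1, CXCR5 and α4β7. Include fluorescence-minus-one controls for the two receptors, and keep staining conditions and cytometer settings consistent between days.
6. Gate on live, single donor CD4 cells. For each mouse, record the CXCR5+ percentage and the CXCR5+α4β7+ percentage, using all donor cells as the denominator for both.
7. For each endpoint, subtract the day 3 mean from the day 5 mean and calculate a confidence interval, treating each mouse as one replicate. State the transfer size in your methods as usual.

Go ahead and book both sessions, and use 200,000 cells for every recipient.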